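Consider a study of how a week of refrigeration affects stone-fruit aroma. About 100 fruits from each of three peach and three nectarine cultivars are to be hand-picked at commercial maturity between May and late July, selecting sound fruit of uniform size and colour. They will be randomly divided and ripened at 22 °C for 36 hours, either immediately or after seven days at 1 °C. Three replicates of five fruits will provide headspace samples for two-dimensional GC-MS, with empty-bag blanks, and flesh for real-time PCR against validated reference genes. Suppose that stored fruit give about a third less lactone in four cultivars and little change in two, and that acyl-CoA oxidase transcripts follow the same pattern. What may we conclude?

Let's imagine we got this wrong despite clean blanks and stable reference genes. The unseen step would most likely be ripening, because lactones rise as fruit ripens and equal hours needn't mean equal ripeness. Chilled fruit must first warm up, but that takes roughly four to six hours of our 36, so it should be at room temperature when sampled. The lost time could contribute, though it is partly offset by slow maturation in storage, and a common warming lag doesn't readily explain two unaffected cultivars. Any further ripening delay is itself an effect of refrigeration.

We might also suspect harvest date. Random division within each cultivar protects each storage comparison, although season could contribute to the differences between cultivars.

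So we can conclude that a week at 1 °C, followed by 36 hours at 22 °C, lowered lactone emission by about a third in four cultivars and had little effect in two, for these harvests. The matching acyl-CoA oxidase transcripts are consistent with reduced lactone synthesis through β-oxidation, without proving that this enzyme causes it. Whether the loss persists with longer ripening, or is noticeable to an eater, remains untested.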